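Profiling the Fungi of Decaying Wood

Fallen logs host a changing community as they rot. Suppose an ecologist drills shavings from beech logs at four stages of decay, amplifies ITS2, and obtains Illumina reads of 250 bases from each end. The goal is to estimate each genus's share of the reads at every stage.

Each read needs its own cutting point. Certain taxa yield reads that turn unreliable midway, and ordinary DADA2 processing discards them selectively, inflating everything else. Even a log's main colonist can disappear.

After removing primers and read-through, cut each read where its five-base mean quality first falls below 20 (Trimmomatic, paired-end, SLIDINGWINDOW:5:20). Only then filter, denoise and merge the complete pairs. Together, the mates must still cover the amplicon length plus 12 bases.

This effect is documented in few communities, so verify recovery with a mock containing expected wood fungi.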